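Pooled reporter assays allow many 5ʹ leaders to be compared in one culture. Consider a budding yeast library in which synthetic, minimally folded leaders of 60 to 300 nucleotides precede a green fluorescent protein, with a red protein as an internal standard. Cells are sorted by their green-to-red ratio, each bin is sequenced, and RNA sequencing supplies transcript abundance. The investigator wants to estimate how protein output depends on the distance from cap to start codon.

The answer depends chiefly on how the library is written. It is tempting to order successive truncations of sequences optimized only for low folding. Such optimization can favor short cytosine-rich motifs that repress initiation, so longer members carry more repressors. Neither deeper sequencing nor more variants will average away this shared bias.

Two precautions matter most. First, prohibit known repressive motifs and upstream start codons throughout, including cloning junctions and constant regions. If no motif list is available, disallow neighboring cytosines, which removes the implicated motifs but is untested as a design rule. Second, fix about 45 nucleotides at the cap, where the initiation complex loads, along with the start codon context, and vary only the interior. How much each precaution contributes is unknown, so apply both.

Within those constraints, repeatedly mutate the longest leader, keeping changes that reduce pairing and diversify short subsequences. Score pairing with a partition function that includes the coding region and 3ʹ UTR. Stop when the leader is almost wholly unpaired, and refold every shortened derivative.

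Next, list composition and motif counts by length. Expected copies equal roughly the length times the product of the motif's base frequencies, so even constant composition permits accumulation. Count adenine-rich tracts too, since their mild stimulation can hide a cost.

Include an independent design at one or more lengths, about as similar to the first as shuffled copies are. It tests for individual quirks only. Also include a cap-distal 20-base-pair hairpin, which should strongly repress scanning-dependent initiation.

Finally, verify transcript starts and normalize protein to mRNA. A provisional guide, from a single yeast reporter in normal growth, is a halving between 50 and 500 nucleotides. If the curve drops far faster, flattens or rebounds, search the added segments for motifs and replace suspects at equal length before invoking scanning.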